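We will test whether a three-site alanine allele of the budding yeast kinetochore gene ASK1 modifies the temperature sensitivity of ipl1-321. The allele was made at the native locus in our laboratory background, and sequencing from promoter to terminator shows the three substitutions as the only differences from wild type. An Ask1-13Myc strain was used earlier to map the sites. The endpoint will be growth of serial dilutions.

The natural first move is to cross the existing mutant to ipl1-321, and that is what we will do. Rebuilding comes first when the mutant protein also carries a tag, because the two changes together can reverse an interaction without affecting a tagged wild-type control. Such a reversal is reported, on limited evidence, for net1-6cdk-TEV-9Myc. Here, sequencing shows that the allele contains only the intended substitutions. The Myc fusion belongs to a separate strain that enters none of the crosses.

We will dissect tetrads, germinate spores at 23°C, and genotype ASK1 by sequencing. After confirming that the ipl1-321 single mutants are still temperature-sensitive, we will spot tenfold dilutions of several independent double mutants beside their wild-type and single-mutant siblings. Incubation temperatures will bracket the ipl1-321 growth limit.

Consistently better growth than ipl1-321 will count as suppression, and poorer growth than the two single mutants predict will count as enhancement. Either outcome will be attributed to the substitutions.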